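Can preparing a sample remove something that the experiment depends on? Proteins made in cell extract are often precipitated and unfolded to hasten their entry into mitochondria. Those with strong targeting signals can enter less well afterwards, probably because helper proteins from the extract have been stripped off.

Likewise, an enzyme used to collect cells growing from heart tissue probably takes the dish's fibronectin coating with it. Without serum to replace the coating, new cells struggle to attach and the tissue looks exhausted. Both losses masquerade as biology.

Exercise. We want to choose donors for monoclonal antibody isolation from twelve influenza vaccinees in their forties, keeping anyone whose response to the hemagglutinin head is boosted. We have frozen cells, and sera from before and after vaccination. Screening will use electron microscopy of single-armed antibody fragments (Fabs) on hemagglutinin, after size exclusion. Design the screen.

Solution. Whenever a clean-up precedes detection, insecurely held components are underrepresented. The column stands where the precipitation or enzyme stood, and the vulnerable components are Fabs from memory responses to earlier strains. These probably slip off the vaccine protein in transit, so screening on it alone could reject useful donors. Replenishment, which suits a stripped dish, doesn't transfer: however much Fab is loaded, dissociation continues once free Fab is separated away.

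Recalled Fabs missed on the vaccine protein can be seen on a strain like the one that primed them. Use the vaccine hemagglutinin and two from the donors' earlier decades. Incubate about 500 µg of digested antibody from each bleed with 10 µg of each antigen, separately, for 16–20 hours. Keep donors whose head sites appear or increase on any one antigen.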